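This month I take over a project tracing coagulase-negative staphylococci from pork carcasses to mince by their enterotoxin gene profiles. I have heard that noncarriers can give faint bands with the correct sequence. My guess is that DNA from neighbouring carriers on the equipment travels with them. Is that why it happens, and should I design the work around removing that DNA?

My guess is plausible. Trace-positive colonies do appear in one strain, at least, after growth with a carrier or merely its purified DNA. That does not settle the source, because laboratory contamination or rare carrier cells could also account for traces. I should not stake the project on a DNA removal step.

What I can plan around is the difference in amount. Traces run a thousand to millions of times below carriers. Some vanish on restreaking and others survive five passages, so neither purification nor a matching sequence makes a profile trustworthy.

I will measure each target and single-copy tufA by duplicate qPCR on 100 ng of fresh DNA, beside a verified carrier. My noncarrier, extraction blank and water must show no target, and tufA must amplify normally in the isolates. A normalized level around or above the carrier's earns a place in the profile. A delay of roughly ten cycles or more, or no signal, does not. For intermediate levels I will retest several colonies.

This works without my knowing where a trace originated. I will match carcass and mince isolates using carrier-level genes only.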